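Reading hastily, I'd call a mouse pup poorly attached if it failed to approach its anesthetized mother. But on perfectly clean bedding, young pups may simply freeze, probably because nothing smells familiar. Mixing in bedding from home lets the approach show.

I could misjudge the fungal enzyme Och1 too. Deleting it from *Aspergillus fumigatus* seems to change no protein-linked sugars in minimal medium, yet removes some in complex broth, which probably switches the gene on. Each tidy test omits something the response needs.

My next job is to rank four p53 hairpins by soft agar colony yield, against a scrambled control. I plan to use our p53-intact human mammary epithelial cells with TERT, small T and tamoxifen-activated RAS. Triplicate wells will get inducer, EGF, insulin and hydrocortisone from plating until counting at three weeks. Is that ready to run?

I too have chosen one convenient condition, which may never draw out the response I'm measuring. My complete medium matches the clean bedding and minimal medium, although what's missing is probably stress, so I must remove something. With those supplements always present, controls can form abundant colonies despite p53, and I might discard good hairpins.

I'll wash the cells and withhold all three supplements from both agar layers and the overlay for three days, with RAS induced, then restore them. Compared with continuously supplemented wells, the scrambled background should fall, letting effective hairpins stand out.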